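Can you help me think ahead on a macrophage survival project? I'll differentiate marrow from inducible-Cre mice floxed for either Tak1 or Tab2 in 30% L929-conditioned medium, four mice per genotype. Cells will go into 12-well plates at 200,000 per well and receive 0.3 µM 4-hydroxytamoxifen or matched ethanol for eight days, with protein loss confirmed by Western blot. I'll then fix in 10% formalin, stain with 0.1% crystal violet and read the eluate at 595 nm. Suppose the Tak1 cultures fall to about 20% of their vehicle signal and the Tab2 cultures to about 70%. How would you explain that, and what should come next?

Crystal violet stains whatever remains attached, so it reports adherent cell mass, the net result of growth, death and detachment. In macrophages, TAK1 supports NF-κB survival signalling and restrains RIPK1-dependent death, including death triggered by their own TNF. TAB2 links TAK1 to ubiquitin chains, but TAB3 can do much of the same job.

Your result would therefore suggest that these macrophages depend strongly on TAK1 and much less on TAB2. The likeliest explanation is that removing the kinase kills most cells, while removing one adaptor leaves enough TAK1 activity for most to survive.

Could eight days of 4-hydroxytamoxifen cause the loss by itself? Direct toxicity generally needs several micromolar or more, roughly ten times your dose or above, and serum binding lowers the free concentration further. Both genotypes also receive identical exposure. Even if the entire Tab2 decrease were a shared treatment effect, the Tak1 cultures would retain less than a third of that remaining signal. Drug toxicity cannot explain that difference.

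Next, establish how the cells are lost. Follow them daily with a membrane-impermeant dye and cell counts, starting as the proteins disappear, to separate death from slower growth. Include Cre-only cells in this series, since Cre activity can slow growth and you will want that baseline before putting a number on the smaller TAB2 contribution. Then test rescue with TNF neutralisation and the RIPK1 inhibitor Nec-1s. Blot early samples, including floating cells, for cleaved caspase-8, cleaved caspase-3 and phosphorylated MLKL to distinguish apoptosis from necroptosis. Finally, knock down Tab3 in the Tab2-deleted cells. If compensation explains their survival, losing both adaptors should push them towards the Tak1 phenotype.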